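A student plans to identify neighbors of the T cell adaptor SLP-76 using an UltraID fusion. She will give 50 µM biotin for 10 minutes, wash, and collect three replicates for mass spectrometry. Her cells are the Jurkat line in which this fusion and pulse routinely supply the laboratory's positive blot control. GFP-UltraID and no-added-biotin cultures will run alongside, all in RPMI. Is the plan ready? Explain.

Model answer: Naturally biotinylated proteins will also bind the capture beads, but her no-added-biotin cultures account for them.

A subtler issue is that one conventional exposure determines what gets seen. When such a setting moves to a less responsive system, real activity may stay below detection and be called absent. This can happen in expanded primary human T cells, where UltraID labeling should start at 500 µM biotin for 16 hours. The error requires cells for which the usual input is too weak, however. Hers are a cell line that already gives a positive signal with the same fusion, dose and time.

The plan is therefore ready. She should keep the cells in their usual medium, label with 50 µM biotin for 10 minutes, wash out the free biotin, and process all three replicates with the planned controls.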